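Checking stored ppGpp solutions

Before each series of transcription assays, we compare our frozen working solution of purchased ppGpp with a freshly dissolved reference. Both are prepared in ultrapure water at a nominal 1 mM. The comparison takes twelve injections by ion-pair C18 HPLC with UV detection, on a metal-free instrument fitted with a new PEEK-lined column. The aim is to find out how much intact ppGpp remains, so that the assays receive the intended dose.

Use ordinary external calibration for this check. Extra care is needed when a C18 column has received some 30–50 injections of bacterial extract, because ppGpp can then split, probably through a buildup of divalent metals. That work calls for routine washing with 50 mM EDTA at pH 8.0. Here a new column sees only twelve clean injections, so there is no such buildup to remove. Nor is there any extract background that would justify a separate anion-exchange run.

1. Condition the column as its maker directs, and equilibrate it with the ion-pair mobile phase. Retention drifts until the reagent has loaded onto the packing.
2. Inject one water blank. This identifies system peaks that might otherwise be mistaken for breakdown products.
3. Inject five dilutions of the reference, at 10, 25, 50, 75 and 100 µM. Keep the injection volume constant so that the areas are comparable.
4. Thaw the stored solution on ice, make three independent twentyfold dilutions, and inject each. Separate dilutions reveal pipetting error as well as injector variation.
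5. Inject the 50 µM reference twice more, then finish with a blank. These runs check for drift and carryover.
6. Integrate the whole ppGpp peak in each trace, using the same baseline rule throughout. Leave out resolved impurity peaks, because the assay dose depends on intact ppGpp.
7. Fit area against reference concentration, and calculate stock concentration as 20 × (mean sample area − intercept) / slope. Nothing was extracted, so no recovery correction applies.
8. Label the stock with the result and date, and adjust the volume added to each assay accordingly. File the reference peak's area, width and symmetry in the column log, where later users can compare their own traces with it.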